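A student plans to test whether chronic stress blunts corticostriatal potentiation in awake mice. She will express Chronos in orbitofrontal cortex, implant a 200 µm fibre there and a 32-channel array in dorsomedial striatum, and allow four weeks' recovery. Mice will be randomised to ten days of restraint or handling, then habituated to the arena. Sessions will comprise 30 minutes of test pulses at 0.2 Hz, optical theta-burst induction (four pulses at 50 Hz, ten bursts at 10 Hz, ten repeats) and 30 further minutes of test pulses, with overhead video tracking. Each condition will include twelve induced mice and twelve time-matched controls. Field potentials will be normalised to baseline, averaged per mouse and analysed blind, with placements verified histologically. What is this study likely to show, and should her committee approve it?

Any effect of stress here can only be measured if the handled mice potentiate, so it helps to ask what each step does to the recorded response. Light can heat tissue and generate electrode artefacts, but brief pulses delivered in cortex, well away from the striatal array, should do little of either. Chronos follows 50 Hz comfortably, and four weeks should allow expression and the implant to settle reasonably well.

The test pulses are less clearly harmless. At 0.2 Hz she delivers 360 synchronous cortical volleys before induction and 360 afterwards, compared with 400 in the induction itself. Repeated probing could shift the response or alter its capacity for plasticity. Time-matched controls will reveal drift, but cannot show whether probing changed the effect of induction. The bursts themselves may also produce depression or no change, since striatal potentiation depends on dopamine and postsynaptic depolarisation that cortical stimulation does not guarantee. They could also provoke afterdischarges that suppress later responses.

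Restraint has a second effect too, because it changes how much mice explore, rest and groom. Striatal evoked potentials vary with movement and arousal, so a mouse that settles during the hour can appear to change synaptic strength. Habituation and controls reduce this problem, but will not remove it if induction itself alters activity differently in stressed mice.

My expectation, held with moderate confidence, is that she risks finding little potentiation beyond control drift in either group, although results with such protocols in awake animals differ between labs. That would leave the stress hypothesis untested after 48 implanted animals.

I would recommend approval with two conditions. First, she should show in a small unstressed pilot that this exact protocol gives a stable baseline and potentiation above time-matched controls, without afterdischarges, before starting restraint. Second, she should synchronise the existing video with the recordings and compare responses within matched behavioural states, including in that pilot. If potentiation survives that comparison, the main study has a fair chance of showing whether stress blunts its early phase.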